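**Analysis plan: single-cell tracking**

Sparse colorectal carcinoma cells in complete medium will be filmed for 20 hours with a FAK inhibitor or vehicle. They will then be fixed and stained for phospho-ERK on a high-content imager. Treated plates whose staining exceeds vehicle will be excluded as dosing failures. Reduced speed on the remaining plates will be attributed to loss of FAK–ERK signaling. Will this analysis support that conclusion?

It will not, because the exclusion could remove a real response. PF-573228 at 10 µM elevates phospho-ERK in subconfluent, serum-fed Caco-2 cells despite inhibiting FAK. The direction varies between laboratories and systems, so it must be determined here.

The amended plan drops that exclusion and verifies inhibition by FAK-pY397. Both kinases, phosphorylated and total, will be measured at one and 20 hours against time-matched vehicle, at the tracking dose, density and serum. ERK comparisons will be two-sided. We will describe slowing as accompanied by FAK–ERK suppression only if both normalized signals fall.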